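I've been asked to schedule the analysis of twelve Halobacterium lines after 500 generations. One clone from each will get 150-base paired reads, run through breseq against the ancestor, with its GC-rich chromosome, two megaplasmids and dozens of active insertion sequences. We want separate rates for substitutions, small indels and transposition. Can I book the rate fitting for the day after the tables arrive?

That depends on whether the categories can be used as printed. One kind of event I'm counting is much longer than a read, and consists of DNA already present elsewhere. Fragments of such an addition can be credited to the older copies, leaving only the change at its edges in the report.

Here the additions are insertion sequences, many of which duplicate a few bases where they land. This is probably why breseq can list a whole insertion as just "(8 bp)1→2", naming no element. Each entry like that, taken literally, would raise my indel rate and lower my transposition rate.

So the fitting has to wait. I'll first flag every short sequence going from one copy to two, and treat those of about 8–11 bp as probable kilobase-scale insertions. Then I need a few days to see whether clipped reads and mates lead from each flank into opposite ends of an element. I'll reserve another week for flanking PCR on representatives of each length, beside the ancestor, looking for a gain of typically 0.5–2 kb. The fitting goes after that, with each duplication and its junctions counted once, and confirmed insertions listed separately from inferred ones.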